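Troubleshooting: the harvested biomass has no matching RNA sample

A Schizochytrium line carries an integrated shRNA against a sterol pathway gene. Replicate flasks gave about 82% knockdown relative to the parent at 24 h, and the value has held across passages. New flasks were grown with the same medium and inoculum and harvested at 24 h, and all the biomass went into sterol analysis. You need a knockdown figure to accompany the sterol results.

Compare the age of the harvested cultures with the age at which knockdown was measured. Trouble arises when an early reading is used to describe a much older Schizochytrium culture, such as one at 60 or 96 h. Silencing can slip over that interval despite a constant promoter, possibly for want of an RNA-dependent RNA polymerase to amplify it. A 96 h prediction would then warrant a tentative cut of about 20 points, based on roughly what adding that enzyme recovers.

Here, both sets of flasks were collected at 24 h under the same conditions. There was no extra culture time in which repression could weaken. The passage checks are also the right evidence, because they show that the line behaves consistently at this age.

Use 82% without a discount. Calculate it as usual, as one minus the ratio of normalised target mRNA in the line to that in the parent. Give the variation among replicates, state that it came from separate matched cultures, and proceed with the sterol analysis.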